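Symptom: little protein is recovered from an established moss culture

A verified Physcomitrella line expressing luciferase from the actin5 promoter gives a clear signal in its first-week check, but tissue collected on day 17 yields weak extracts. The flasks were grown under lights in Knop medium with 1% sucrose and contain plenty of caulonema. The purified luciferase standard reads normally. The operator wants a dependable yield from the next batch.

**Likely cause.** Suspect the sucrose first. At 1%, either sucrose or glucose can strip an illuminated actin5 culture of most of its product by the third week, even after a normal early check. The mechanism is unknown. Abundant caulonema is no reassurance, because it develops both with sugar, which depresses product, and with auxin, which enhances it.

**Main fix.** Restart in the light without any sugar, using Knop medium containing microelements and 1 g/L MES at pH 5.5. Use an inoculum of about 100 mg dry weight per litre. Do not add glucose to bulk up the harvest, as it is unlikely to give more tissue.

**Confirmation.** Run the old and new recipes side by side in at least three flasks each. Measure tissue luciferase, biomass and nitrate repeatedly until day 17. A late gap in favour of the new recipe implicates sucrose.

**Further improvement.**

1. Test sugar-free cultures with and without the auxin 1-naphthaleneacetic acid at 10 µM, using the same replication and sampling. Doses down to 2 µM should work about as well, while 50 µM is unnecessary.
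2. Try several addition dates, beginning around day 3. Expect earliness to help more in fed-batch than in semi-continuous operation.
3. Multiply luciferase per gram of fresh tissue by the grams harvested, and select the largest total. Reduced growth can offset part of the auxin gain.
4. Reschedule collection to match the observed peak. Plain sugar-free flasks may keep gaining beyond two weeks, but batch and fed-batch reactors tend to crest near days 7–9. Browning and spent nitrate are warnings, and replenishing nitrate is not a reliable rescue.

**Scope.** This diagnosis draws on just one line making one protein, so do the confirmation. Smaller sugar doses and proteins collected from the medium require their own checks, and a different promoter could change either response. Do not withdraw sugar from plant cells that cannot photosynthesise.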